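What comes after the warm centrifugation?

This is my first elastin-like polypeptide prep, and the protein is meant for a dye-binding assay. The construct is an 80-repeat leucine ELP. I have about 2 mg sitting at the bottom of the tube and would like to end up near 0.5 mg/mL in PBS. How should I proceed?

Best answer: Gently resuspend it in 4 mL of ice-cold PBS until dissolved, then spin cold and keep the liquid.

Cooling can fail to dissolve leucine ELPs near 20 repeats, particularly beyond about 0.4 mg/mL. Those call for minimal warming and bath sonication on ice so that the cold spin doesn't remove them. With 80 repeats, yours is long enough to redissolve in the ordinary way.

Results do vary from lab to lab, so hold on to the leftover pellet until a gel shows that you recovered the protein.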